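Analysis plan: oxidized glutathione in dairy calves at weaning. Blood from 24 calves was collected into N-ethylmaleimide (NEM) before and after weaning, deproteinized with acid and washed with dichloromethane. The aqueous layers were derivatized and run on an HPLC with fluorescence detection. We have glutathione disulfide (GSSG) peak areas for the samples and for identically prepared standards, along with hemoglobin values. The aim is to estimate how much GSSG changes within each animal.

Concentrations will be read from the peak-area calibration as usual. Dichloromethane becomes a concern when GSSG is measured by glutathione reductase cycling and extract makes up much of the reaction. There it costs about half the rate, probably because dissolved solvent inhibits the enzyme, and three five-volume octanol extractions are preferable. Our signal comes from chromatographic peaks, with no reductase involved, so the wash stays and no inhibition correction is needed. We will correct for dilution, normalize to hemoglobin and report the mean paired change with its 95% confidence interval.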